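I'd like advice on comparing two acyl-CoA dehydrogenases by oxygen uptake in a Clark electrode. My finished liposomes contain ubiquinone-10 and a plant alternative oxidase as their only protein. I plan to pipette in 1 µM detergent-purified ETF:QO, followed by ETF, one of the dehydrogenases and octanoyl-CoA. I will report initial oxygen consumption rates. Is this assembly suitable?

Adding ETF:QO to finished vesicles causes trouble when they must hold a proton gradient to make ATP. In that case, it should go in before detergent removal. Your vesicles contain only alternative oxidase, which pumps no protons, and you are measuring electron transfer, so a proton leak would cost you nothing.

Go ahead with direct addition, since ETF:QO binds the membrane spontaneously. Record a baseline, start with octanoyl-CoA, and subtract the baseline from the initial slope. Keep the dehydrogenase rate-limiting so that the rates reflect the enzymes you are comparing.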